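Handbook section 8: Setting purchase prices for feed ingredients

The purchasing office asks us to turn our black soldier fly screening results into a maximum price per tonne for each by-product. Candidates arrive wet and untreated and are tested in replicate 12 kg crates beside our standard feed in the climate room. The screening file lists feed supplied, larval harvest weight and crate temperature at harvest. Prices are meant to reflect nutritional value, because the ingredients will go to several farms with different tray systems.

Bulk wet feeds generate heat at different times, so crates that agree at harvest may have been over 20 °C apart earlier. Pricing from weight alone can penalise an ingredient that overheated or reward one that warmed gently.

1. Mark prices based on the existing file as provisional, because earlier temperatures are unknown.
2. Rescreen, recording every crate's core temperature and pH at least daily from loading. This step matters most, since a missed peak cannot be reconstructed.
3. Check edge temperatures and larval position, because larvae may avoid the centre.
4. Weigh samples daily and count survivors at harvest. Plot 100 × ln(new weight / previous weight) / days beside the readings to reveal stalls following heating.
5. Where temperature histories agree, proceed to pricing. Otherwise, run each ingredient cooled and uncooled at fixed ration, moisture and density, verifying that the cooled curves coincide. A reduced weight gap implicates heat, and the cooled crates give the fairer basis for price.
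6. Have each farm confirm yield in its own trays, because depth, batch size and aeration alter heating.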